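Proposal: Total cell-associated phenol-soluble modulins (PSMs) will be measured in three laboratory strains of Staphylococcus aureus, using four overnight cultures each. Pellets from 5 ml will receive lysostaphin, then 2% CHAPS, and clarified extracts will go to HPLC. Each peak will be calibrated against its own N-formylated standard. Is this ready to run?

Review: Most readers would ask about unequal detector responses, which your individual standards already cover. My difficulty is that you claim a total after discarding part of the sample. Whatever binds to that part drops out of the sum. Western blots of worms suffer from this: membrane proteins sediment with the debris, sometimes unequally between genotypes, and replication cannot reveal it.

Your clarification could likewise remove PSMs, possibly adsorbed to released proteins or lipids. The totals would be low, and the strain ranking might reflect recovery.

Please revise first. Lysis before CHAPS yields less PSM than simply washing intact cells, so the cleared lysate cannot represent the whole pool. Drop the lysostaphin, vortex intact cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride, and centrifuge for 5 minutes at about 20,000g. Rename the endpoint "extractable surface PSM".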